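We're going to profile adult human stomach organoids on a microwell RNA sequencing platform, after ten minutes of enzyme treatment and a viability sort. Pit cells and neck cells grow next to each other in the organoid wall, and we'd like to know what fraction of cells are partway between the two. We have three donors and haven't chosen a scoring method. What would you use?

Before choosing a score, consider that you'll be counting objects made from tightly packed units. Whatever the measurement can't split becomes one entry with too much in it. In imaging, parkin protein recruited to many crowded mitochondria can appear as a single spot, and it takes area and brightness to show how much is there.

For you, the entry is a well and the brightness is its transcript count. A pit cell still bound to a neck cell would score as halfway between them and inflate your fraction.

In droplet data from epithelia, estimated doublet rates can climb to around 30% even with sorting, probably because cells never fully detach. I can only suspect this in your microwells, but their loading statistics won't exclude it. Cluster each donor separately, then compare any mixed cluster with a fifty-fifty average of the normalized pit and neck profiles. Exclude it if it correlates at 0.99 or above, outstrips both parents in counts, has no distinguishing markers and draws DoubletFinder calls. Count the remaining candidates, and verify them by staining intact organoids.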